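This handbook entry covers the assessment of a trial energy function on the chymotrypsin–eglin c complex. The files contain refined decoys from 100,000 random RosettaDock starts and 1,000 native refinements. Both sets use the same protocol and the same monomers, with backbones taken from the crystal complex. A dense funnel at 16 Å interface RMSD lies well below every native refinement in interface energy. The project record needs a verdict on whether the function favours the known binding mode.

1. Record a failure for this target, because a clearly deeper non-native basin counts whichever search found it.
2. Use the existing run as it stands. Random starts mislead when the native appears to win, since deeper rivals may have gone unvisited, and that calls for replica exchange. Here the 16 Å funnel already beats a thoroughly refined native, and finding more competitors cannot undo that.
3. Move on to examining the energy terms that favour the wrong pose. The backbones are already in their bound form, so missing backbone movement does not explain the result.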